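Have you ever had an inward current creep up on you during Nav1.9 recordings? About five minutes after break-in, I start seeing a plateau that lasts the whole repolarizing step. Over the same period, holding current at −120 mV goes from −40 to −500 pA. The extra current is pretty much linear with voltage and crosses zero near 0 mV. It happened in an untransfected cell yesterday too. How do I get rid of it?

That is most likely a deteriorating seal. A linear current reversing near 0 mV, also seen in an untransfected cell, isn't Nav1.9, and your numbers mean resistance is falling from about 3 GΩ to 240 MΩ. I'd check these in order:

- Prolonged holding at −120 mV is hard on seals. Rest at −80 to −90 mV between protocols, then return to −120 mV for a fixed period, long enough for the Nav1.9 peak to recover.
- The pipette may be drifting. Compare the tip position at break-in and at five minutes, then tighten the holder, secure the tubing, release residual suction and slow the perfusion.
- Swelling can open chloride channels that also reverse near zero with symmetrical chloride, though they usually rectify outward. If cells balloon, measure both solutions and make the internal about 10 mOsm below the bath.

For a quick test, hold a few untransfected cells at −80 mV for ten minutes with perfusion off. If they stay tight, restore the voltage and flow separately. If the current still grows, add 50 mM mannitol to the bath, which should shrink a swelling current but won't repair a seal.

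Failing that, try fresh cells, fire-polished pipettes and fresh CsF-based internal. Exclude sweeps once holding current passes about −100 pA, since leak subtraction errors can masquerade as persistent or resurgent current.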